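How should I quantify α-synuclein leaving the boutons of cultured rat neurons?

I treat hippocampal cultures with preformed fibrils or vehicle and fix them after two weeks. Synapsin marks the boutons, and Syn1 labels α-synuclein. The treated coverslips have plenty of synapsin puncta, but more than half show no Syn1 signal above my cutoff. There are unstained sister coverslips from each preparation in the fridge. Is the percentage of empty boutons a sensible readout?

Get those sister coverslips out first, because you need a second antibody before you can interpret the dark boutons. Syn1 recognizes residues 91–99, right beside the tightly packed part of the fibril. In a culture where α-synuclein is aggregating, that site may become inaccessible while the protein is still there. Discarding pSer129-positive boutons won't rule this out.

1. Pair Syn1 with an antibody that binds far away and outside the core, such as Syn9027 against residues 130–140. Test both on knockout material if you can get it.
2. From every preparation and treatment, stain one coverslip for synapsin plus Syn1 and another for synapsin plus the C-terminal antibody. Keeping them apart prevents cross-detection of primaries from the same host.
3. Verify pathology with pSer129 on a third coverslip, where it cannot compete with the C-terminal antibody.
4. Draw bouton masks from synapsin only, and measure background-subtracted α-synuclein inside them. Count bouton density as well, in case synapses are disappearing.
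5. Give each antibody a cutoff based on its own negative control, and use it for both treatments.
6. Average within each independent preparation. For each antibody, report the positive fraction and the percent intensity loss, 100 × (1 − treated mean / vehicle mean).

In vehicle cultures, the two antibodies should label similar shares of boutons. If they don't, suspect a sensitivity difference. Also move the cutoffs up and down, since modest dimming can turn a great many boutons negative.

Make intensity your headline and show both values. Antibodies can roughly agree on dimming while differing severalfold on the drop in positive boutons. If both signals fall, you have support for depletion, but boutons lost only to Syn1 should not be called empty.

The evidence that masking causes such gaps is thin, and affinity could contribute. Truncation can also remove the C-terminal site. Any claim about soluble protein needs biochemical fractionation.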